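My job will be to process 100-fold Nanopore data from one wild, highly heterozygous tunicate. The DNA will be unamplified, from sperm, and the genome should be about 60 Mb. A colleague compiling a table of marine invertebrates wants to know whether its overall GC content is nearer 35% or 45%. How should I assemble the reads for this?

Two differing versions of a sequence will be entering a program meant to return one. That tends to produce spare copies and breaks, and deleting the copies doesn't mend the breaks. For a tunicate reference, this can justify removing the reads on flagged haplotigs, reassembling until none remain, and picking the best round.

It may well happen to this assembly too. But the damage matters when an answer depends on continuity or copy number, and my colleague wants only rough base composition. Cutting a contig changes no base counts, and leftover alleles have nearly the same composition as their partners. Neither will move the total by several percentage points.

I'll run Flye once, purge once with purge_dups, polish, and report G plus C as a fraction of all assembled bases.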